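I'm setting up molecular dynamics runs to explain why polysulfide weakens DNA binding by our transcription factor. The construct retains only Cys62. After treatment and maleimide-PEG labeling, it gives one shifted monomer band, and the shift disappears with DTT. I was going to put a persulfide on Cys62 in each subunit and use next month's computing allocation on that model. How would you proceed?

Run one more gel before building the model. Your subunits could all be joined by sulfur bridges that labeling breaks, producing exactly that band. You would then be simulating the wrong covalent structure.

Load treated but unlabeled protein beside the labeled samples, without reductant or boiling. Estimate crosslinking from the unlabeled intensities as dimer/(dimer + monomer). Monomer there supports a persulfide or longer chain. Dimer that vanishes upon labeling favors a bridged model, and a mixture calls for both. The bridge structure remains an inference, so check intact masses before choosing its sulfur count.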